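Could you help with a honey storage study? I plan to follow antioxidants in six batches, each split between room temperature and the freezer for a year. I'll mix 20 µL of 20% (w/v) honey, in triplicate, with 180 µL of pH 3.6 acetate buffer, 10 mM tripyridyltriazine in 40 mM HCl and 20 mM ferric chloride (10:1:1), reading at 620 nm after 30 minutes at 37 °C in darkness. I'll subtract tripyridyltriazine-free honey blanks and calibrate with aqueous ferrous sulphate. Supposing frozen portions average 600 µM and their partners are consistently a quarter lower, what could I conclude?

My first thought is whether sugar could be supplying the signal, since glucose and fructose vastly outweigh honey's phenolics. But they reduce metals readily in hot alkali, and barely at pH 3.6 and 37 °C. Both portions will also contain nearly the same amount, so a small sugar background or effect on colour development couldn't plausibly create a 150 µM gap.

Next I wonder about darkening at room temperature. Brown pigments absorb weakly at 620 nm, and each portion's own blank subtracts that colour. Some browning products do reduce iron, but they would raise the room-temperature reading, masking some loss of the original antioxidants rather than inventing a decline. Slowly reacting phenolics may not have finished at 30 minutes, though identical timing keeps the comparison fair.

So I would conclude that a year at room temperature leaves these honeys with about 25% less ferric-reducing antioxidant power than freezing does. That is 450 versus 600 µM Fe(II) equivalents or, if those figures refer to the 20% solutions, 225 versus 300 µmol per 100 g of honey. The likeliest explanation is a net loss of reducing compounds, although the assay doesn't identify them or establish a nutritional effect. I'd report that freezing preserved this capacity better, and describe the difference as a loss from fresh honey only if starting measurements show that the frozen portions held steady.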